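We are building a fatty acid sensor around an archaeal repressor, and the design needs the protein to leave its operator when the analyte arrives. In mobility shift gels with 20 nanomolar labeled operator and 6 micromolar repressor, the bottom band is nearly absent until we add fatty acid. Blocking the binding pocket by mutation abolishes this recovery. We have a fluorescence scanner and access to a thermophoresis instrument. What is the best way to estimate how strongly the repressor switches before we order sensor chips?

The number you need is Kd with fatty acid divided by Kd without it, measured on soluble material. The bottom band alone cannot supply it. Your repressor might be dragging DNA into a nonspecific precipitate, with the fatty acid merely keeping it dissolved. A blocked pocket would abolish that effect just as it would abolish true switching. How often proteins behave this way is unknown, so test yours before ordering.

Start with specificity. Run a repressor series on the operator and on unrelated DNA of matching length. Loss of both probes without distinct shifted bands points toward aggregation.

Then give the most care to rescanning your equally loaded gels, wells included. Express the bottom band, distinct complex, well material and smear as separate fractions of the total in the operator-only lane. Subtract all four from one to find what went missing. Avoid scaling each lane to itself, because precipitate left in the tube would drop out of the calculation. A working switch should lose complex as it gains free operator. A steady complex with shrinking well or missing fractions suggests a solubility change.

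Check this in tubes. For both the normal and blocked repressor, prepare samples with and without operator, each with and without fatty acid. Inspect them for haze, centrifuge them, and look for pellets. Even when the DNA-containing samples look clear, compare their fluorescence before spinning with that of their supernatants.

Now collect complete thermophoresis curves on cleared samples with no additive, saturating fatty acid, and a similar molecule that does not bind. Heavy losses during clearing invalidate your concentration axis, so reduce the protein or alter salt or detergent until losses are small.

Calculate the Kd ratio from replicates. Proceed only if the increase stands clearly above both its uncertainty and the control molecule's effect. A ratio near one would undermine this sensor design, although regulation through other sites or partners in the organism would remain possible.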